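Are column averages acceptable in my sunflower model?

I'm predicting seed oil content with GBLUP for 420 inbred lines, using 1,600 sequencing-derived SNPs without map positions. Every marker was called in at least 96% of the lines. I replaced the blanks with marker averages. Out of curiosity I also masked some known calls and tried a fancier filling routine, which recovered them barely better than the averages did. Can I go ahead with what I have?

Yes, go ahead with the averages. The deciding detail is your call rate, which leaves no marker more than 4% missing.

Poor recovery can mislead people whose markers are missing in something like half to 70% of their lines. In those data, mean filling drags much of each line's genotype toward the population center and blurs relationships. Random forest imputation can then improve trait prediction despite a median recovery R² near zero, so the choice has to be made by cross-validating the trait.

Your relationship matrix rests almost entirely on observed calls, which leaves very little for a better imputer to restore. Means are generally adequate up to roughly 20% missing per marker, and you are comfortably inside that range. I would say the same whatever your masking exercise had shown.

Keep each marker's mean dosage unrounded, center the columns, build the genomic relationship matrix and fit GBLUP. Estimate accuracy for oil content with your usual repeated cross-validation, looking within breeding groups if you have several, and then rank the lines.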